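Would more flies improve a lifespan comparison in sealed wells changed once a week? Some strains tolerate that housing, while others die young, probably because of condensation. Extra replicates would only make you more confident of an apparent ageing difference that more frequent transfers might shrink.

Nor would repetition rescue a screen of fungal glutathione transferases run only with glutathione. That usual partner helps some of them cleave a test ester but silences others, probably by getting in its way. Both designs hold a condition constant that the candidates tolerate unequally. This brings me to your proposal.

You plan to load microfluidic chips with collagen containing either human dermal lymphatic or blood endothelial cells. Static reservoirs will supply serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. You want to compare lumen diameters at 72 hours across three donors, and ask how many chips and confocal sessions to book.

Your two populations also share one environment, and any handicap it imposes will recur in every replicate. Your medium, like the weekly change or the glutathione, suits only some entrants, here the blood cells. In ordinary collagen gels it leaves lymphatic cells mostly as cords that seem to fall apart. I suspect the same in chips, leaving you few lumens to measure.

In those ordinary gels, four drugs supplied from the outset produce open, branching tubes within three days. Book one pilot session first. Compare your medium with and without 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin, starting at gelation and renewing at 48 hours. If cross-sections confirm lumens in both cell types with the drugs, use the variation among those chips to calculate how many you need.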